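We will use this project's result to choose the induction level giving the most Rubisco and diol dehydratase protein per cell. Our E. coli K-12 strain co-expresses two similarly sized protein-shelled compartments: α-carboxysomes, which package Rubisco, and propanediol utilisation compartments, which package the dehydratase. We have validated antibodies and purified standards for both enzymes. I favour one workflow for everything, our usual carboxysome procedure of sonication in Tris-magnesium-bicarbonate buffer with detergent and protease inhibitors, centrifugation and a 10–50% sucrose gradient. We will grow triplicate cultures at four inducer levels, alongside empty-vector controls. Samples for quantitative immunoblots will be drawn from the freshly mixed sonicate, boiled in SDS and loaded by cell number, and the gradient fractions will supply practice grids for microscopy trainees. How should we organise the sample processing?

A carboxysome procedure may not treat propanediol utilisation compartments kindly. Similar size does not guarantee similar shell stability, so sonication and detergent could release dehydratase while leaving Rubisco packaged. That would distort recovery through centrifugation and the gradient. But where is the measurement taken? It comes from freshly mixed sonicate, before anything is discarded. Enzyme in intact shells, broken shells, aggregates or solution is all still in that tube, so differential breakage does not change the total per cell.

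Could packaging affect detection instead? Boiling in SDS dissociates protein shells and ordinary inclusion bodies, and it also lyses E. coli cells that survived sonication. Both enzymes should therefore reach the gel as denatured subunits. The buffer might not preserve dehydratase activity, but an immunoblot does not require activity, and protease inhibitors followed by prompt boiling leave little opportunity for degradation.

Next I consider whether the comparison across inducer levels is fair. Heavy expression can slow growth and alter cell size or total protein content, but loading by cell number gives exactly the denominator being asked about. The two antibodies will have different sensitivities, which the purified standards account for by converting each signal into an amount. Empty-vector controls identify host bands, and triplicate cultures show whether differences between levels exceed biological scatter.

That leaves the gradient, where one compartment might be damaged or underrepresented. Those fractions only supply practice grids, so their composition has no influence on the induction decision.

I would go ahead with the single workflow as planned. Harvest and sonicate the cultures and controls in the same way, draw the immunoblot aliquots from the mixed sonicate, boil them in SDS and quantify against the standards, then send the remainder through centrifugation and the gradient for the trainees. I am confident those blots can support choosing the induction level.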